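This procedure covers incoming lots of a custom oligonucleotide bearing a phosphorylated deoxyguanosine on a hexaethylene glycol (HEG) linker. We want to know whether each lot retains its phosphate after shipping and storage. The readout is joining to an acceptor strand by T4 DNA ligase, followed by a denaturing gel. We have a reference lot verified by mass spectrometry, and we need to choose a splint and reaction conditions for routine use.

A flexible linker can bring its nucleotide to the junction only if the unpaired splint bases opposite it fit within its reach or loop out. A poor splint therefore makes a good lot look unphosphorylated.

1. Estimate the linker's typical span as 0.79 times its extended phosphate-to-phosphate length. For HEG, 24.5 Å becomes about 19 Å.

2. Calculate the span of n stacked bases in ångströms as d = √[(3.3m)² + (20 sin(17.3° × m))²], where m = n + 1. Two bases give 18.6 Å and fit best, whereas six give about 29 Å. The match is a guide, with no sharp cutoff.

3. Order a two-thymidine spacer. Adenines seem attractive because they stack like a helix, but that stiffness becomes a liability in a long spacer. At six bases, expect tens of times less product from adenines than from thymidines. Overnight incubation will not close the gap.

4. Combine 3.3 µM substrate, 4 µM ligase, and 1.25 equivalents each of splint and acceptor at 20°C. Excess enzyme removes the need for turnover. Limit ATP to 33 µM, because more leaves adenylated intermediate unsealed.

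5. Sample the reference reaction over six hours. Quantify substrate, product and adenylate, which runs about one nucleotide above substrate. Accumulating adenylate calls for less ATP, a pairing check or more time. Mostly unreacted substrate points to the spacer.

6. Run a mismatched splint to confirm that joining depends on pairing. It should usually give about a hundredfold less product.

7. Compare each lot with the reference under identical conditions. Calibrate any other tethered base separately, since dA and dT can ligate much more slowly, and dT can also join opposite G.

Looping is inferred from yields and geometry, and these rules rest on one ligase, tether and model junction. Check neighboring spacer lengths with the reference before adopting the assay.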